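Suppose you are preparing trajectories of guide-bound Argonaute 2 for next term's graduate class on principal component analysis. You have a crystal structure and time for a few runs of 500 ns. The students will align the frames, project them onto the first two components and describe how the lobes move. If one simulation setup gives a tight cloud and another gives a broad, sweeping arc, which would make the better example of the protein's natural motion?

Principal components rank variance, whatever produces it. A hinge opening gives you variance, and so does a domain falling apart. Put a folded RNA-protein complex in polarizable O3P water with ff19SB/OL3, and the protein moves more and the projection spreads. Some proteins become disorganized within hundreds of nanoseconds, with long loops and termini giving way first. Choose the handsome arc on sight, and you may teach unfolding as function.

So make your class data in fixed-charge water with the corresponding ions. Run ff19SB/OL3 in OPC, where Argonaute 2 holds its overall fold for this long, alongside matched ff14SB/OL3 replicas in SPC/E. Why both? OPC has faults of its own, disrupting some intricate RNA folds and the L1 stalk interface in microsecond runs.

Next, plot native protein, interface and RNA tertiary contacts for the entire duration. When a loss recurs, persists and never appears in SPC/E, call it probable damage and put that region on the screen. Hand your students the checked fixed-charge trajectories, and have them read the contact plots before they name a single component.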